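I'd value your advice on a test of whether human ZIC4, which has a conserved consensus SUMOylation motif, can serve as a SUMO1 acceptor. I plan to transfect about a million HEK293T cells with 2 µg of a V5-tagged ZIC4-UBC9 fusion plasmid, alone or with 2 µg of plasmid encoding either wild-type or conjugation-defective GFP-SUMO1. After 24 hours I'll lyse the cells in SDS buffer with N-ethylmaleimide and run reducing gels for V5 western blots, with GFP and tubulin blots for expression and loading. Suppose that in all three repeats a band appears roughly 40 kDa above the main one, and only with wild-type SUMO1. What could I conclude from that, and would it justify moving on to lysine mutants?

A shift of roughly 40 kDa fits the addition of one GFP-SUMO1. Its absence with the conjugation-defective form, assuming comparable expression on the GFP blot, shows that it depends on conjugation. Survival in SDS and reducing agent argues against both noncovalent binding and a thioester on the UBC9 catalytic cysteine.

One concern is that tethering UBC9 forces a modification that would not otherwise occur. The fusion does raise the local enzyme concentration and bypass the need for an E3 ligase, so band intensity says little about natural occupancy. However, the question is whether ZIC4 can act as an acceptor. UBC9 still needs an accessible lysine and favours consensus motifs, which ZIC4 has. Forced proximity therefore limits physiological claims without undermining this test of capability.

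A second concern is the location of the SUMO, since V5 reports the whole fusion and UBC9 can itself be modified, notably at lysine 14. To overturn the reading, this would have to account for essentially the whole band. Self-modification is generally inefficient compared with modification of an accessible consensus site, so it is the less likely source, although these lanes cannot exclude it. Mutating ZIC4 addresses this directly.

The result would show that the fusion is covalently modified by SUMO1, most probably on ZIC4, and would justify moving on to lysine mutants. The first should be the consensus lysine changed to arginine, ideally alongside a change of the motif's acidic residue to alanine, with V5-UBC9 alone as a comparison. Loss of the band at similar fusion expression would identify the main site, whereas persistence would point to another ZIC4 lysine or to UBC9. A claim that ZIC4 is normally SUMOylated would then need evidence from the unfused protein.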